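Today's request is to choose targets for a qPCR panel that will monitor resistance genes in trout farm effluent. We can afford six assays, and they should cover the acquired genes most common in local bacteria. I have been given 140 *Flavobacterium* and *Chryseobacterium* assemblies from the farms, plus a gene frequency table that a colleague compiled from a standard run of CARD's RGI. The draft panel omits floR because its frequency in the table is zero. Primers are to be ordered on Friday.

Any gene missed in that table will go unmonitored, so I need to recount first. RGI hides Loose hits, and a tight bitscore cutoff can put an intact, 99%-identical floR among them. I'll rerun with `--include_loose`, keeping hits that cover most of the reference, reach 80% identity and measure 80–120% of its length. Since these are only starting values, I'll inspect borderline cases. I'll also check every assembly with ResFinder, inexact matches included, and resolve conflicts by alignment. Only then can I rank the genes and pick six.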